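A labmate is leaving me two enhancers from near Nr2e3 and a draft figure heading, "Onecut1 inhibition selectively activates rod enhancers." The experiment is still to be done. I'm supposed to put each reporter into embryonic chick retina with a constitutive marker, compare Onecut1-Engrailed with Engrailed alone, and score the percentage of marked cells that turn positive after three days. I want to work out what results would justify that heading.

The word "selectively" sets my workload. One known Nr2e3 enhancer rises roughly tenfold or more with this fusion, but mine needn't. A rise of 2- to 4-fold is something even the bipolar Chx10 enhancer shows, however small my p-value might be. Our enhancerless control would sit near zero throughout and tell me nothing about that.

I need to see how far non-rod enhancers move in the same sessions. I'll clone Chx10 and a ganglion-cell enhancer into our backbone, confirm that both give countable day-three signal, and give each both effectors. Every construct gets a ratio of mean percentages, fusion over Engrailed alone.

Two flat references would let me read my ratios directly. A split would send me to an independent knockdown, to ask whether losing Onecut1 explains my rises. With a joint rise, I'll start by trying candidate ratio over reference ratio, showing the originals too. I'd keep the heading if the confidence intervals clear 1, stating that I assume a shared background. If the references rise just as far, "selectively" comes out.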